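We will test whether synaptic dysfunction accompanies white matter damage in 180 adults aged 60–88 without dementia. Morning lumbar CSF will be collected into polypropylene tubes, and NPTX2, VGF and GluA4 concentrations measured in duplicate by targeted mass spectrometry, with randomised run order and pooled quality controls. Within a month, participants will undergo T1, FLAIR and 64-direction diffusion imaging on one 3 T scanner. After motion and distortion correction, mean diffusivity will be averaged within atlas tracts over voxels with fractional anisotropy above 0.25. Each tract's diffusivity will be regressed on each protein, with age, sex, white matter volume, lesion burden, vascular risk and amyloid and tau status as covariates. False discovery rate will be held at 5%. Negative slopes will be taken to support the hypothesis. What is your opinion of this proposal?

Let us picture clear negative slopes, with excellent duplicates and pooled controls, and ask how they could arise without synaptic dysfunction. Assay drift is unlikely because run order is randomised. Polypropylene limits adsorption, morning sampling limits daily variation, and a month is short relative to white matter ageing. Amyloid and tau status cover the most obvious shared disease.

What those checks cannot tell us is why a concentration is low. Many brain-derived CSF proteins rise and fall together between people, partly through differences in fluid volume, production and clearance. Someone with large ventricles may therefore have low NPTX2, VGF and GluA4 with healthy synapses. That same person is likely to have higher diffusivity, because tracts beside enlarged ventricles are stretched, hold more water and share voxels with CSF. Together these effects give exactly the negative slope we predicted. Age and white matter volume capture only part of this, and agreement among the three proteins would not reassure us, since dilution affects them all.

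Does the anisotropy threshold protect us? It removes voxels dominated by fluid, but a coherent tract can contain appreciable CSF and still exceed 0.25. It also drops some badly damaged voxels, although that should mostly weaken a true association. Adjusting for lesion burden is similarly conservative, so neither choice is a likely source of false support.

We should go ahead with two changes. First, we should add non-synaptic, brain-derived reference proteins to the assay and adjust for their shared level. Second, we should include ventricular volume relative to intracranial volume, available from the T1 scans, as a covariate. Because this could also remove some real atrophy-related signal, we should report slopes before and after adjustment. Slopes that survive would support the hypothesis, while those that vanish would be ambiguous. I am fairly confident that the present design risks misleading support, though much less sure how large the bias would be.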